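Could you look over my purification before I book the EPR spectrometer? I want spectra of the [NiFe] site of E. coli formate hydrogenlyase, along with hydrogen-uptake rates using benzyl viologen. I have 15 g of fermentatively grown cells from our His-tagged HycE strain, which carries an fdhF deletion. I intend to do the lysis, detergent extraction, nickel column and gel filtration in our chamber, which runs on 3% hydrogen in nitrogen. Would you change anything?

A purified complex reflects the atmosphere it was handled in. Under hydrogen, this enzyme keeps its hydrogenase activity but sheds nearly all its FdhF, so anyone studying FdhF contacts should purify it in air. Your strain makes no FdhF, however, so you have none to lose, and both of your measurements need an intact [NiFe] site. Air would damage that site and cut uptake activity roughly twentyfold. Go ahead in the chamber with degassed buffers, seal the EPR tubes before bringing them out, and run the assays anaerobically.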